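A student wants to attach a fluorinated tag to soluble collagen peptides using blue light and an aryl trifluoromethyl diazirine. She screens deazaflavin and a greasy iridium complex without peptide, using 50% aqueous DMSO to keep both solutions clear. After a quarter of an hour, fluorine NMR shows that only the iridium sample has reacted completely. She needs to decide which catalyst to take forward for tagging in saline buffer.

Question 1. Why is using the same solvent not enough to make her comparison fair?

The solvent affects the two catalysts differently. DMSO keeps the iridium complex dissolved, but light-excited deazaflavin oxidises it to dimethyl sulfone and is degraded more quickly as a consequence. Leftover diazirine may therefore reflect lost catalyst. In buffer, where she intends to work, deazaflavin could finish the same reaction in minutes.

Question 2. How should she repeat the measurement?

Above all, she should limit deazaflavin's exposure to the DMSO in the stocks. Adding 10 µL of 10 mM diazirine and 10 µL of 1 mM deazaflavin, each in DMSO, to 980 µL of pH 7.4 PBS brings it down to 2%. The iridium complex stays in 50% DMSO at equal concentrations. Ideally, she tries each catalyst in each medium and favours the buffer results. A water-soluble iridium analogue would allow a fair contest in PBS alone.

She seals each vial, sparges with argon for 10 minutes to limit oxygen quenching, and irradiates at 450 nm for 1, 2, 5 or 15 minutes. The short exposures separate catalysts that both reach completion. She then adds 100 µM 4-(trifluoromethyl)benzoic acid and integrates its ¹⁹F signal near −61.4 ppm and the diazirine's near −64.2 ppm. Conversion in percent equals 100 × (1 − R/R₀), where R and R₀ are the diazirine-to-standard ratios of irradiated and unlit samples.

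Question 3. What should she verify before committing?

She should examine any stalled sample for lost catalyst absorbance and for dimethyl sulfone near 3.1 ppm in the proton spectrum. This is worthwhile because the penalty is only roughly characterised, and no DMSO threshold is known. She should also tag the actual peptides in aerated buffer, since catalysts that consume the probe equally well can label to different extents.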